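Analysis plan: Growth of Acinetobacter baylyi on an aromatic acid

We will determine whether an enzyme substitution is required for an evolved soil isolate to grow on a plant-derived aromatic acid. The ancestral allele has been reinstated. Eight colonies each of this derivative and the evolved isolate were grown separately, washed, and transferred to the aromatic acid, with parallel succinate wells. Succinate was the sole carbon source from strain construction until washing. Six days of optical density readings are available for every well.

Each curve arises from the population that its preculture delivered. When precultures contain the test substrate, suppressors can accumulate beforehand and make a required allele seem dispensable. These precultures contained only succinate, so the standard comparison will proceed on the existing data.

We will plot cultures individually and compare lags and growth rates between strains. Consistent growth of the evolved isolate, with derivatives growing only in succinate wells, will support necessity. Uniform derivative growth on the aromatic acid, with no new mutations on sequencing, will indicate that the substitution is dispensable.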